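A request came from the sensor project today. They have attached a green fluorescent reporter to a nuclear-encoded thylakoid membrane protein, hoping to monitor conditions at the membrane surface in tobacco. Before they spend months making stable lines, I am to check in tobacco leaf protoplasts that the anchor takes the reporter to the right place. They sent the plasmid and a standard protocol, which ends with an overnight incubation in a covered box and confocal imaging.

I must put half of the transfected cells in the light. In a covered box, the sensor could enter the chloroplast and then wait in the stroma, and I would reject a perfectly good anchor. Thylakoid delivery can stall in darkness, possibly because the proton motive force is too weak. That behavior rests on a single overexpressed Arabidopsis protein and shortened versions of it, so the dark half will tell me whether it matters for this tobacco construct.

Preparation starts with the plants. For healthier protoplasts, I want their day to cover my overnight run, which means reversing their schedule of 12 hours light and 12 hours dark.

On transfection day, the sensor goes in together with an inner envelope marker. Otherwise I could not tell an anchor caught at the envelope from one loose in the stroma by chlorophyll correlation. Separate cells get a soluble stromal marker. Each washed sample is shared between two plates in W5, for 12 hours at 22 °C. One plate gets the box. The other gets the intensity the tobacco grew under, as nobody has established an optimum.

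At the microscope, I need around 16 cells from each treatment, preferably with the green signal spectrally unmixed from chlorophyll. Pearson values of about 0.7 with chlorophyll point to thylakoids and values around zero to stroma, while a strong match to the envelope marker points to envelope retention.

If only the lit sensor follows chlorophyll, and the stromal marker does not, I judge the anchor by the lit plate. Matching plates mean either incubation is acceptable.

My fallback if everything gets boxed is five hours of illumination, with cycloheximide added at the start to see whether protein already made relocates. Support for that shortcut is thinner. I will also tell the team that proving the anchor is inserted takes biochemistry.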